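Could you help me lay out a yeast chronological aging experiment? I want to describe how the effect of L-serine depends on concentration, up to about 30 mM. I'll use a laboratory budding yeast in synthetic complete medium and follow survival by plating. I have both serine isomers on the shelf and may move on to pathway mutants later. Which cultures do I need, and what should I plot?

Build the whole curve around untreated cultures. D-serine may seem the natural zero point, but in BY4741 in synthetic complete medium with 2% glucose, it goes from having no effect at 5 mM to extending lifespan at 10–30 mM. The cause is unknown. Subtracting it would pull down the upper part of your L-serine curve.

Start with three groups: untreated, 5 mM L-serine and 5 mM D-serine. These are your test for an effect specific to L-serine. Then add both isomers at 10, 20 and 30 mM. Supplement at inoculation, use three cultures per group, and age them together.

If your strain or medium differs from the one I described, include sorbitol at the same molarity as your working dose in that batch. You can accept D-serine as a negative control where it matches untreated cultures. Where it doesn't, suspect osmolarity if sorbitol acts the same way, and D-serine itself otherwise.

Work out mean lifespans with confidence intervals, and plot three quantities against dose. L minus untreated shows the total benefit, D minus untreated shows what the control does alone, and L minus D shows the stereospecific advantage. In BY4741, expect L-serine to lead at every matched dose and the D-serine gain to stay roughly flat from 10 to 30 mM.

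When you get to the mutants, begin again at 5 mM, because a deletion that abolishes the benefit there can still allow strong extension at 30 mM. Give each mutant its own untreated group, as some live longer anyway, and a 0.5% glucose group to show whether its lifespan can still be extended.

For now, set up the nine serine and untreated groups, and make L minus untreated your main figure.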